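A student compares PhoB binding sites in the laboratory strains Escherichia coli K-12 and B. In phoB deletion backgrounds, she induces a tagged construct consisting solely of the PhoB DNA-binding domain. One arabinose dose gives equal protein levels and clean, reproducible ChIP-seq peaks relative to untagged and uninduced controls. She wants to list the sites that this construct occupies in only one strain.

1. When would equal abundance be insufficient?

It is insufficient when binding depends on phosphorylation that differs between strains, potentially hiding sites in either. Two doses and phosphorylation measurements then help.

2. Does that apply here?

No. Her construct lacks the receiver domain, where phosphorylation occurs, so one matched dose is suitable.

3. How should she proceed?

She should use identical thresholds, compare each site's enrichment, and examine apparent absences for near misses or DNA differences. Because findings vary among laboratories, she should check that conserved sites behave similarly.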